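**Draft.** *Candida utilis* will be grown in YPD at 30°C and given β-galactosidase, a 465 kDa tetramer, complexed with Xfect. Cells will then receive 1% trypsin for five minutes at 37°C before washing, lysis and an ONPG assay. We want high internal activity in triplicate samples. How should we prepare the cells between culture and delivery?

**Comments.** Enzyme stuck to the outside would ordinarily be a worry, but your trypsin treatment addresses it.

The open step invites you to design around an obstacle inferred from molecular weight. Unless that obstacle really limits entry, removing it brings handling damage with no return, and distracts from variables that do matter.

Here you might digest the wall, and end up with delicate spheroplasts holding about the same activity. Xfect delivers this tetramer comparably into intact cells, for reasons still unexplained. Fill the gap as follows.

1. Harvest in early log, below OD600 1. Dilute and regrow denser cultures.
2. Leave the walls on. Wash and resuspend at about 4 × 10⁷ cells/mL in 10 mM MES, pH 6.0, with no salt added.
3. Complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature.
4. Incubate with the cells for an hour, then wash in PBS. Expect two to three times the activity of the standard PBS delivery procedure.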